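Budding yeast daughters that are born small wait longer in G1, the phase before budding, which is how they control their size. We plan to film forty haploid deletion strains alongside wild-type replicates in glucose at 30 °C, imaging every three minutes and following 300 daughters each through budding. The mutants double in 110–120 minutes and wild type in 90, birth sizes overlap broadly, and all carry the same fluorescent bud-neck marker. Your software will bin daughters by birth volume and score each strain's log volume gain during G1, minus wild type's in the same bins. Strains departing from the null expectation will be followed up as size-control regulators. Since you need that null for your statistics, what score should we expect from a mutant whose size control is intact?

Zero is the tempting answer, because matching birth volumes seems to put the strains on equal terms. But what accumulates while a daughter waits? She grows roughly exponentially, so her log volume gain equals her specific growth rate multiplied by her time in G1. The score therefore reflects both how long she waits and how fast she grows.

How much does the rate matter here? Doubling in 110 to 120 minutes instead of 90 means growing at about 82 to 75 percent of the wild-type rate. A mutant that waits exactly as long as wild type at each birth size gains 18 to 25 percent less log volume. For an illustrative 45-minute G1, wild type gains 0.35 natural log units and the mutant 0.26 to 0.28. The gap widens in smaller daughters, who wait longer, so it could even resemble weakened size control.

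Wouldn't an intact cell just wait until it caught up? It would if budding required a fixed volume. However, size control in budding yeast is imperfect, passage through Start is probabilistic, and slower-growing cells generally bud smaller. I cannot assume full compensation.

Could measurement problems outweigh this shift? The marker is shared, and overlapping birth sizes avoid extrapolation. Three-minute frames add only about 0.02 log units of error per cell at most, in much the same way across strains. With 300 daughters, random error shrinks while the growth bias remains, so a null of zero risks flagging much of the collection.

I would expect a negative score, about 18 to 25 percent of the wild-type gain in each bin. I am fairly sure of the sign and less sure of the magnitude, because doubling time only approximates growth during G1. Set each strain's null to the wild-type gain multiplied by the mutant-to-wild-type growth rate ratio, minus that wild-type gain, using G1 growth rates measured from the same films. Strains departing from that expectation are the ones to follow up.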